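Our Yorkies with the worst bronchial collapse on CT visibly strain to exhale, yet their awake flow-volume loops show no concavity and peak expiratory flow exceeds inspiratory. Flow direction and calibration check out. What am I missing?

You're probably looking at a plot that hides the abnormality. Concavity is typical of diffuse small airway obstruction, whereas dogs with severe bronchial collapse can expel most of the breath in a fast burst, probably through abdominal effort, then exhale very slowly. A high peak and a loop without a scoop therefore fit severe disease.

These are the explanations I'd consider, likeliest first:

1. The abnormality is in the timing. The slow tail can fill most of expiration yet moves so little volume that it almost vanishes on a loop. Plot flow against time, and measure the fraction of expiration left once flow falls below 25% of its peak. Also plot the volume still to be exhaled against time, and express the area under it as a percentage of tidal volume × expiratory time. Provisionally flag a fraction above 0.14 or an area of 31% or less, checking these cutoffs against your own confirmed cases and controls. Expiratory to inspiratory time ratio can look normal. Check the zero, and end expiration at the next sustained inspiration so the software doesn't trim the tail.

2. Inspiration is also obstructed. Yorkies often have cervical tracheal collapse, which lowers inspiratory flow and can leave expiration looking better. Look for a flattened inspiratory limb, and compare each peak separately with size-matched controls. If inspiration is low, assess the neck and larynx.

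3. Effort is compensating. Abdominal contraction can sustain tidal flow through the bronchi that remain open, sometimes producing a late hump. Record abdominal movement alongside flow to catch this.

4. CT overstates the awake obstruction. Anaesthesia, recumbency and lung volume all change airway calibre, so check how the scans were acquired before using them to rank severity.

I'd start with five to ten quiet, closed-mouth breaths per dog, viewed against time with synchronised video, and take each dog's medians. Continued abdominal contraction while flow dwindles supports the first explanation over a resting pause, an inspiratory plateau the second, and preserved flow during the push the third. More than one may apply. Also compare inspired and expired volumes, because syringe calibration won't reveal a leak around a small muzzle, and keep mask dead space minimal.

A normal trace doesn't exclude collapse. If it's still unclear, awake fluoroscopy covering the neck and chest, during quiet breathing and a cough, is the most useful next step. It shows where and when the airway narrows without anaesthetising dogs that are already struggling.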